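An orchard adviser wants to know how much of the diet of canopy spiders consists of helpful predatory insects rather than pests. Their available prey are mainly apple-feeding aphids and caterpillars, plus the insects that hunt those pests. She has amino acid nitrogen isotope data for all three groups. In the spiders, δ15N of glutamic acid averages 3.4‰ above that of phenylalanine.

A quick calculation would suggest that the spiders eat no helpful insects. The standard equation gives trophic position TP = 1 + (3.4 + 8.4)/7.64 ≈ 2.5, below even the 3 expected from eating only pests.

Consider how the amino acid difference, Δ, accumulates. It starts at −8.4‰ in C3 plants such as apple. Each of the TP − 2 insect steps adds 7.64‰. The final step, into the spider, appears to add only 1.89‰. Therefore:

Δ = −8.4 + 7.64(TP − 2) + 1.89

**TP = 2 + (Δ + 8.4 − 1.89)/7.64**

Here, TP is about 3.3. If predatory insects at level 3 supply a share p of dietary protein and pests at level 2 supply the rest, TP = 3 + p. Helpful insects thus contribute roughly 30%.

Verify both prey levels with the standard equation. The spider constant is tentative, and its 1.39‰ standard deviation alone moves p by nearly 20 percentage points. Subtracting pest Δ from spider Δ gives a rough upper limit on that constant. The derivation also assumes that these spiders rarely eat one another.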